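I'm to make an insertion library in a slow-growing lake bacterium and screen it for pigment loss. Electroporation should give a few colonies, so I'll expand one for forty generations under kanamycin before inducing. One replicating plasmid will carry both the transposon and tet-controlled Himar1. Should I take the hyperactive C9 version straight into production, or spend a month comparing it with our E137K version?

Going straight ahead means counting on something switched off to do nothing for a very long time. Repression usually leaves a trickle of activity, which can matter if its effects add up. I'm reminded of the plant hormone receptor that was redesigned for a new chemical. It still answers weakly to high doses of the old hormone, probably because some affinity survived the redesign.

My trickle would be transposase made before induction, which could destroy the donor plasmid or hit essential genes. If that cost 10% of cells per generation, forty generations would leave about 1.5% of the expected yield. I might blame the organism and abandon a workable project. This is only a suspicion, since some hosts tolerate C9, although Chlamydia doesn't.

So I'll spend the month. I want the most active enzyme this host can carry throughout production, and getting colonies won't establish that. I'll passage both versions under selection beside empty vector for at least forty generations. If C9 holds, I'll use it. If it declines while transposon-only and transposase-only controls thrive, I'll take E137K, add a riboswitch to the promoter control, and induce more cells to make up for the weaker enzyme.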